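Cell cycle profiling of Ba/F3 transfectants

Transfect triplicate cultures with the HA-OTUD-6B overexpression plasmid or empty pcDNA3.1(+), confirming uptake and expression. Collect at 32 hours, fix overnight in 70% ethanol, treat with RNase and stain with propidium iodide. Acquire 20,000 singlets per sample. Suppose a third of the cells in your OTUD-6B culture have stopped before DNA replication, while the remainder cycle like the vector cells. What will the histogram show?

After RNase treatment, propidium iodide fluorescence is proportional to DNA content. G0/G1 cells form a 2N peak, G2/M cells form a 4N peak at twice the intensity, and S-phase cells lie between. Cells stopped before replication join the existing 2N peak.

The expected G0/G1 fraction is therefore one third plus two thirds of the vector value. If, for illustration, the vector culture is 40% G0/G1, 45% S and 15% G2/M, the OTUD-6B culture will be 60%, 30% and 10%.

The burden of making a tagged protein might itself stall cells, but a cell stopped before replication has 2N DNA whatever the cause. That matters for a later claim about enzymatic activity and leaves this prediction unchanged. Extra sub-G1 signal would require DNA fragmentation, which arrest alone does not produce.

The histogram will show a taller G0/G1 peak in the same position, with the S and G2/M fractions each reduced by a third and no new peak.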